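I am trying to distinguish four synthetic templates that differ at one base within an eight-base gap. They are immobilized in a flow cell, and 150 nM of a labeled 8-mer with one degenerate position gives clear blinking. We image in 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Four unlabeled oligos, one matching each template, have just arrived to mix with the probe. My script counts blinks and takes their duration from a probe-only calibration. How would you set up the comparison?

Change the script first so that it measures duration in every condition. A few hundred nanomolar of matching oligo can cut blinks markedly short, although your construct has no designed toehold. Your calibration would then overstate bound time and hide part of the contrast you need. The oligo may displace the probe or prevent rebinding too quick to resolve, and the mechanism is unsettled.

Begin with one known template. Record separate series for its matched oligo and a single-mismatch oligo at 0, 150, 300, 450 and 600 nM. The mismatch should reduce binding too, though far less.

For each movie, fit the blink durations, allowing two exponentials if needed. Weight the lifetimes by their populations to get τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Then graph 1/τ against oligo concentration C and see whether 1/τ = 1/τ₀ + kC describes it, with τ₀ measured at zero. Leave k free, as slow exchange rates for long duplexes are a poor guide here.

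Keep blink frequency as its own output. Occupied gaps reduce it, but shortened blinks also slip below detection, which a shorter exposure will help reveal. End with probe alone to see whether you have lost sites.

Next, score localizations per molecule, remembering that this combines how often and how long the probe binds. Settle on the concentration with the strongest matched-to-mismatched contrast. For your probe, 450 nM is a sensible first choice. Flow in each of the four oligos in turn, and assign each molecule to the template whose oligo leaves the fewest localizations. Discard molecules with too few events, and verify the calls on each pure template.

Experience elsewhere is mixed, and the best support comes from one short gap in a buffer like yours. Treat the first titration as your check. If durations do not move, a blocking-only model will serve.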